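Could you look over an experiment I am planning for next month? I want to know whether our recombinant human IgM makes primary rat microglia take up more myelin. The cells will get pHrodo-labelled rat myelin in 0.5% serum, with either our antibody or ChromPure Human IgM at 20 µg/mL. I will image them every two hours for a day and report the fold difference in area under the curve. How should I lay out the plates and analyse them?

Each curve builds as myelin reaches acidic compartments and the dye brightens, which happens even without antibody. Under your conditions, ChromPure Human IgM removes part of that basal signal, so dividing by it inflates the fold difference. If it took away a fifth, an inactive antibody would score 1.25.

The essential change is to add vehicle wells, containing cells, myelin and antibody buffer, to every plate. Keep the two IgMs at the same dose, match the buffers, and leave the serum without heat inactivation so that complement is available.

Subtract background and take the area under the curve for your antibody (T), the control IgM (C) and vehicle (V). Work out T/V, T/C and C/V within each of at least three independent experiments. Calculate confidence intervals on the log ratios and convert them back.

Report all three, since C/V shows how far the control moved the baseline. Claim increased uptake only if the T/V interval lies above 1, and call that increase specific only if the T/C interval does too.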